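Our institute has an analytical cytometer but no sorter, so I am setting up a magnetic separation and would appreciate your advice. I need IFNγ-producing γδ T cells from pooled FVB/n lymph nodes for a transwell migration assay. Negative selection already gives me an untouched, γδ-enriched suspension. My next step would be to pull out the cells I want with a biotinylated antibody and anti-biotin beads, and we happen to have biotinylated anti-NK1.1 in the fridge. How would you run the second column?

Buy biotinylated anti-CD27 for that column. NK1.1 capture relies on the C57BL/6J association with CD27⁺, IFNγ-biased cells. In FVB/n nodes and lung, NK1.1 instead favors CD27⁻, IL-17-biased cells, including lung Vγ6⁺ cells, so the magnet would tend to retain the subset you want to remove.

1. Stain a little starting material and plot NK1.1 against CD27 within live CD3⁺ TCRδ⁺ singlets, using a CD27 fluorescence-minus-one control. Include C57BL/6J nodes if possible, since the reversal is not extensively documented.
2. Confirm that your first step removes αβ T cells and NK cells well, because many also carry CD27.
3. Label with titrated anti-CD27, add beads, wash the column and elute. Save the flow-through for comparison.
4. Do not follow with NK1.1 selection, which loses cells without any established benefit here.
5. Check the eluate for CD3-bright, PD-1-high cells, which suggest Vγ6⁺ contamination.
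6. Incubate samples of both fractions for three hours with PMA, ionomycin and brefeldin A, and stain for IFNγ and IL-17A.

Expect an enriched preparation, with some potential IFNγ producers left in the flow-through.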